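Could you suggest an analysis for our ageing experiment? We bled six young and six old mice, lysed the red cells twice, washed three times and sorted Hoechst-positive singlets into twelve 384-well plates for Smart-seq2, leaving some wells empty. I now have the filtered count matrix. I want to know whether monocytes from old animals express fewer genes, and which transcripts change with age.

First, give every well a globin score to carry into both age models. Average log(normalised counts per million + 1) across Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, and note globin's share of all counts.

Surviving red cells lack nuclei and can accompany Hoechst-positive cells unseen, affecting perhaps two wells in five. Their transcripts consume reads, so uneven carryover could masquerade as an age-related loss of genes. That proportion is poorly established, so determine yours.

Next, inspect histograms of the score and its four genes. Separate peaks with the genes rising together suggest accompanying cells, while a uniform signal extending to empty wells suggests ambient RNA. Divide the scores into categories at the valleys, or leave them continuous if there are none.

Retain convincing monocytes with sufficient non-globin depth. Model gene number and expression on age plus globin category, treating mice as the replicates.

Finally, compare category frequencies across mice, plates and ages, and check that clusters do not follow them. Trust an age effect more if it survives among globin-free monocytes.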